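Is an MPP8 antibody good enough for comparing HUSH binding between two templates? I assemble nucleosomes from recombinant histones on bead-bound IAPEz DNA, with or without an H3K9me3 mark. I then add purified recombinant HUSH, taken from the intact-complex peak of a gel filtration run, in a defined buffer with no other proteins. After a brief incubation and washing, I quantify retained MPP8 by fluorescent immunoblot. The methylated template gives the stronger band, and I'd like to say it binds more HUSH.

Yes, that reading is sound. The concern with MPP8 arises in cells, where it also binds outside HUSH, notably with TRIM28 at LTRs such as IAPEz, and can rise while HUSH falls. Your reaction supplies MPP8 as intact HUSH and contains no TRIM28 or KRAB zinc finger proteins, so that route is absent.

Subtract the signal from beads without template, normalize to recovered histone, and calculate the methylated/unmethylated ratio across independent reactions. Keep the bands within the linear detection range, and report the ratio as relative HUSH binding in vitro.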